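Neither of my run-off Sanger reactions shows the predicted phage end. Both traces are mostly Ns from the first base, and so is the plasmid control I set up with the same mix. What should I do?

The failed plasmid control points to the sequencing reaction or its cleanup, so these traces say nothing yet about your phage ends. Get the control working before spending more phage DNA.

Look at the raw signal and ask the facility whether other samples on that run worked. If those failed too, request a reinjection. Otherwise, consider these causes:

1. The mix or cycling failed, which gives nearly flat traces. Use fresh BigDye, buffer and water, with one primer per tube. Try 200 to 300 ng plasmid and 3.2 pmol primer, with 25 cycles of 96 °C for 10 seconds, 50 °C for 5 seconds and 60 °C for 4 minutes.
2. Cleanup lost the products, which also gives flat traces. Ethanol pellets are easily lost, so try a spin column or XTerminator.
3. The mix contains a second primer or template, which gives strong, overlapping peaks. Replace the shared reagents.

The quickest test is to run the kit's pGEM control with old and fresh reagents side by side. If both fail, have the facility perform the reaction and cleanup.

Once the control reads well, use about 1 µg clean phage DNA, 10 pmol of an outward-facing primer 150 to 250 bases from each predicted end, and 60 to 99 cycles. A true end gives an abrupt stop, often with an extra untemplated A.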